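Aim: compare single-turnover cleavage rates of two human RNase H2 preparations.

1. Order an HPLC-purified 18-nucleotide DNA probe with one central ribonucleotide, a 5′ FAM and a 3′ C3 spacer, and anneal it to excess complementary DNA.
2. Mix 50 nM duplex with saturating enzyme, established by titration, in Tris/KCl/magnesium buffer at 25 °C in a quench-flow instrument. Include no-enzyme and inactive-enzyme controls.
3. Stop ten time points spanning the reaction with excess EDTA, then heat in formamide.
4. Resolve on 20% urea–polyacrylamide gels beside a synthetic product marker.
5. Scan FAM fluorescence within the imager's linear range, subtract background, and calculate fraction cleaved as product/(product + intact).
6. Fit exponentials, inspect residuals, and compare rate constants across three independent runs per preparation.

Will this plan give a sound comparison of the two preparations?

A gel assay of this kind depends on cleavage giving one labelled product that separates cleanly and fluoresces about as brightly as the substrate. RNase H2 cuts immediately 5′ of the embedded ribonucleotide, so your probe should yield a labelled fragment of eight or nine nucleotides, easily resolved from the 18-mer. FAM can shift the mobility of short fragments, but the synthetic marker identifies the band. The dye keeps the same neighbouring bases after cleavage, so unequal quenching is unlikely, and your within-lane ratio cancels loading differences.

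The ribonucleotide is chemically vulnerable, particularly when heated with magnesium or at high pH. However, you chelate the magnesium before heating, and the no-enzyme control would expose any breakage during workup. Excess complement could reanneal to the probe, but a duplex this short should stay apart after hot formamide and on a urea gel. Contaminating nucleases are also a small concern, given the blocked 3′ end, the inactive-enzyme control and the short incubations.

The preparations may contain different proportions of active enzyme, which would distort a steady-state comparison. With saturation established by titration, the observed rate should be largely independent of that proportion. Inactive protein that still binds substrate could produce a slow phase or reduced amplitude, but your full time courses and residuals should reveal this. Matching constants would therefore mean that the active molecules cleave equally fast, even if activity per milligram differs.

Finally, EDTA must stop the reaction quickly relative to cleavage. That can fail for enzymes that trap their metals, but RNase H2 uses exchangeable magnesium ions, making excess EDTA a reasonable quench. A brief, constant stopping delay would mainly shift the apparent time zero and leave the exponential rate intact.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, and that the fitted constants will reflect the single-turnover cleavage rates of the two preparations under these conditions.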